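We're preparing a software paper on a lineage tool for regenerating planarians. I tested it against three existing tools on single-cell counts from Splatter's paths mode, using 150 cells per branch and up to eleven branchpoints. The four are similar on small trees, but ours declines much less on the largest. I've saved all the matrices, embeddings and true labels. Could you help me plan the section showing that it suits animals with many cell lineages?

First quantify how often supposedly distant branches touch. In each normalized matrix and embedding, take the fraction of nearest-neighbour connections that span branches having no branchpoint in common. Splatter can crowd such branches together as trees expand, and your competitors may just be more easily misled by that.

Limit your headline comparison to sizes where touching is infrequent, and show the others apart. Then confirm it on equally vetted trees from an unrelated simulator. Claim superiority on complex lineages only if your margin survives both. If it appears only where branches touch, describe it as tolerance of overlap.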